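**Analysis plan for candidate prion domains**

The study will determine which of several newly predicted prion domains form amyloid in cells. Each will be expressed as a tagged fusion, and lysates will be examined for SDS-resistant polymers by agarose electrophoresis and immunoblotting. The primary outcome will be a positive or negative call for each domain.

Every lysate will be split in loading buffer and run after two separate 7-minute treatments, room temperature and boiling. Heat erases some polymers, whereas those of yeast-expressed Ogataea methanolica Sup35N-YFP enter gels only after boiling. If size is what excludes them, other bulky polymers might also escape an unheated assay.

Our operational criterion will be a smear in either lane, with no requirement for collapse, supported by cellular assemblies that are both thioflavin T-positive and hexanediol-resistant. A domain will be called negative on the gel only when both lanes lack polymers.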